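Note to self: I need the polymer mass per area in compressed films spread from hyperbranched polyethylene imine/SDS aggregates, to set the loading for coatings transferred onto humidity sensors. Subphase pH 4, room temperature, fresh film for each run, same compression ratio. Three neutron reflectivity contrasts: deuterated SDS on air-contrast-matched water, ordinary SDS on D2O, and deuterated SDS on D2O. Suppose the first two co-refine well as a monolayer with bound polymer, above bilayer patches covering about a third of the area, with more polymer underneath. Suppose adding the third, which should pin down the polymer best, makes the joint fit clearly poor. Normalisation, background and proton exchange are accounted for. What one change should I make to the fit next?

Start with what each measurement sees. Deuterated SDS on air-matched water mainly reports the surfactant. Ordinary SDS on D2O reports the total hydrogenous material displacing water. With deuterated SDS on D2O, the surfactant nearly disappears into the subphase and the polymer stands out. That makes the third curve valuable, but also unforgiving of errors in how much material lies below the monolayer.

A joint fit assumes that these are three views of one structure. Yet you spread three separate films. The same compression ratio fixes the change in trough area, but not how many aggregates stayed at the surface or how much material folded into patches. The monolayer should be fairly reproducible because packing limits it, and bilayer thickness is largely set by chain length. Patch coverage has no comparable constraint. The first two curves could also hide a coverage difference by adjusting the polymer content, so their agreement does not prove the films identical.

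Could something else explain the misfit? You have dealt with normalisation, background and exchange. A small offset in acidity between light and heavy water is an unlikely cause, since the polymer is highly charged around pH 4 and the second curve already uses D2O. Isotopic composition as a whole is harder to exclude. If little constrains patch coverage, even a small change in interactions might move it, and no other run has both the surfactant and the water deuterated. The difference could then recur in every such film.

How far might it move? That cannot be worked out from your facts. There is experimental evidence, though limited, that the patches can drop below detection in this contrast, although the mechanism is uncertain. Simulating the third curve with only the monolayer and its bound polymer would quickly reveal that. Extra layers or roughness would instead hide the difference inside the polymer mass you need.

So my one change is to fit the bilayer coverage and its underlying polymer separately for deuterated SDS on D2O, including zero, while sharing the monolayer and bound polymer across all three. I am fairly confident this will help. Confirm that the joint fit clearly improves with the other two curves intact. A zero would mean only that no patches were resolved in that sample, so quote polymer mass by isotopic composition and do not use that curve to lower the loading for the others.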